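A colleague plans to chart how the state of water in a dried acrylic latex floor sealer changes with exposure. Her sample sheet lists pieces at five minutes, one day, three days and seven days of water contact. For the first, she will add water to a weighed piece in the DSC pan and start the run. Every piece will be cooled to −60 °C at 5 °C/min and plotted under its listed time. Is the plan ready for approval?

Approve it, including the prompt scan of the first piece. Wetting in the pan causes trouble when the result is taken as the amount of water a dried film can bind. Surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C take days to absorb water. Scanned at once, they lack the freezing bound water peak seen near −45 °C after a week's immersion, and they give less total bound water. Someone seeking a single figure for such a film should soak it for a week and say so.

Here, however, the freshly wetted piece is the labelled first point of a series on contact time. Brief contact is the very condition being measured, and soaking that piece would erase the start of the curve. If it shows no cold peak, that is a valid observation about the sealer just after wetting. Longer exposure is covered by her later pieces.

She should record total water for each, read the cooling traces, and run the series as written.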